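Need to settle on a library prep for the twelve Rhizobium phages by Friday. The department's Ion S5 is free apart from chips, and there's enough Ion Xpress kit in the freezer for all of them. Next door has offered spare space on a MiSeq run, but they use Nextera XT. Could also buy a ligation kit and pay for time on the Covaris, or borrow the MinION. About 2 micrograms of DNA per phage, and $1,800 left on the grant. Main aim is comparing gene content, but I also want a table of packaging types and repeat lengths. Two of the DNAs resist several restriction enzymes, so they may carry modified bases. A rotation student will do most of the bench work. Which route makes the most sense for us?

I'd buy the ligation kit, shear on the Covaris and ask to put those libraries on next door's MiSeq run. That gives you accurate gene calls and preserves the ends. Nextera XT loses the termini, but ligation libraries can share its run if the indexes are compatible.

A 24-reaction kit such as NEBNext Ultra II, dual indexes and shearing should come to roughly $1,000 to $1,300, though get quotes before Friday. Shear 200 to 500 ng to about 500 bp, use three to five PCR cycles, and aim for 200x. Assemble a subsample, then run PhageTerm on all the reads without deduplicating. Save the remaining DNA and about $300 for Sanger confirmation of the ends.

Have the student try one ordinary DNA and both resistant ones first, since some modifications hinder amplification. Resistance can also just mean that the sites are absent. If those two fail, try native ligation libraries on the MinION, bearing in mind that heavy modification can spoil basecalling too.

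If the MiSeq space falls through, the S5 with Ion Xpress is a good, cheap second choice and should still roughly locate most ends. Even sharp read pileups from that kit can sit about 75 bases inside a true end, so list those repeat lengths as likely minimums until Sanger confirms both ends. Its other drawbacks are homopolymer errors that make intact genes look broken, and enzymatic fragmentation that may struggle with modified DNA, so use the Covaris for those two.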